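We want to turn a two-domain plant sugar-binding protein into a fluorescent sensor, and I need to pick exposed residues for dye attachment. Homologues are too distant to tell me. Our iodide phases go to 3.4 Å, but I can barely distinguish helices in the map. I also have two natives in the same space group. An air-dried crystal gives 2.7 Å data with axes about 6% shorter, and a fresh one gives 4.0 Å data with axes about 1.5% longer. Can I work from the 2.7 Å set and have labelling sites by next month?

Your sites depend on a reliable side-chain model, and the likeliest route to it goes through the 4.0 Å crystal. Drying may have closed or twisted the domains. If so, averaging directly with the 2.7 Å set under one operator would mix unlike densities and leave you unable to assign residues.

1. Check the fresh crystal's I/σ and Rpim, without rejecting it for a high Rmerge.

2. Density-modify the iodide map, mask around tentative helices and average with the fresh crystal, using consistent indexing and refining a near-identity operator.

3. Cut out each domain's improved density and run separate molecular-replacement searches against the 2.7 Å data. Check that the solutions adjoin sensibly.

4. Combine them for phasing, build if both domains are interpretable, and confirm with Rfree.

5. Fit the finished domains back into the averaged map, and choose residues exposed in both arrangements.

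This order is not widely tested, so look for better connectivity after step 2 before committing to a date. Don't order mutants from that intermediate map.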